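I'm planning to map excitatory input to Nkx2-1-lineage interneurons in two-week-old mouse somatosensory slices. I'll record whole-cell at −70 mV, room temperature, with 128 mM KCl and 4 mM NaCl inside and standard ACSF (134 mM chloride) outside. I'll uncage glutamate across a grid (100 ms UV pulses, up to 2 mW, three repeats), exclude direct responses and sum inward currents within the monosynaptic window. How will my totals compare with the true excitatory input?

Summed inward current measures excitation only if other synaptic currents are negligible or can be told apart. Here the pipette contains 132 mM chloride and the bath 134 mM, placing the chloride reversal potential at about 0 mV. At −70 mV, GABA-A currents will therefore be inward, with essentially the same 70 mV driving force as AMPA currents. No GABA-A antagonist is listed.

Uncaged glutamate fires interneurons as well as pyramidal cells, and Nkx2-1-lineage cells, particularly the fast-spiking ones, receive substantial inhibition by two weeks of age. A directly stimulated interneuron is one synapse away, so its input falls within the monosynaptic window. Excluding direct responses removes only glutamate acting on the recorded cell, and averaging repeats preserves a reproducible inhibitory input.

The contamination is unlikely to be small. Interneurons are a minority, but they connect densely at short range, and under chloride loading their currents can match or exceed unitary excitatory currents. Their slower decay gives them still more weight if charge is summed. Nor will the error cancel on normalisation, since the inhibitory share varies with layer, distance and target cell type. Severed axons and excluded sites near the soma do remove some real excitation, but there is no reason for those losses to balance the added current.

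The totals will most likely overestimate the excitatory input that can be evoked at the mapped sites, because they combine glutamatergic and GABAergic input. The excess should be greatest near the recorded cell, and its size needs measuring. The cleanest remedy is a low-chloride gluconate or methanesulfonate internal solution, with the cell held at the measured chloride reversal potential, near −70 mV after junction potential correction. Alternatively, maps can be repeated in gabazine, with a check that disinhibition has not enlarged the excitation profiles or recruited polysynaptic activity.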